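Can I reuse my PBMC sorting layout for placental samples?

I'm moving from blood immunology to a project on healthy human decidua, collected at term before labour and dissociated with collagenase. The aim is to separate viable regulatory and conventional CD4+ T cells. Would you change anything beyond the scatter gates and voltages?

Yes, reconsider CD127. It is expressed by some Tregs in such digests, and requiring CD127-low drops those above your cutoff. A reasonable first layout takes CD25-high CD26-low as regulatory and CD25-low/intermediate as conventional.

Experience differs between labs, so test it yourself. Stain some digest for CD4, CD25, CD26 and CD127, followed by fixation and FOXP3/Helios staining. Without moving the CD25 line, score both Treg gates for purity (what proportion of gated cells are double-positive) and recovery (what proportion of all double-positive CD4+ cells are gated). Save whichever layout serves you better on the two together.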